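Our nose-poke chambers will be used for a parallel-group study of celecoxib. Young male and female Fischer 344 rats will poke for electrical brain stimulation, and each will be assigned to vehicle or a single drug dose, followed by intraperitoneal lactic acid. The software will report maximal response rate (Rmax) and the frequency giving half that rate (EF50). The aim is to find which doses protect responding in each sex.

A quick run with 1.8% acid in every group could wrongly suggest that celecoxib helps only females. In this strain, that concentration lowers self-stimulation Rmax in females but not males, leaving little to protect in males. Set up the study as follows.

1. Obtain steady baselines, such as five sessions with Rmax and EF50 within 15% of their means. These are the reference for recovery. Similar baselines in the two sexes do not predict similar responses to acid.
2. Reserve a few trained rats of each sex for a pilot. Labs differ in what they find, so the sex difference needs checking in these chambers with our animals.
3. Inject saline, 0.9% and 1.8% acid in that order, at 1 ml/kg on separate days. Take both measures before and after, because 1.8% raises EF50 in males, though not consistently in females, and Rmax alone would miss that.
4. Strengthen the acid a little at a time, and only for a sex whose Rmax has not fallen. Males respond at 5.4%, but something weaker may be enough.
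5. Keep females away from 5.4%. The evidence is sparse, but a single injection may almost eliminate their responding and leave them impaired two weeks later.
6. Hold back any rat that has not regained its original baseline. Percent change within a session can look ordinary in an animal that is still depressed.
7. Plan a ketoprofen group for each sex, given 3 mg/kg subcutaneously 30 minutes before acid. This counters the Rmax drop in both and shows that the assay can detect analgesia.
8. Assign concentrations from the pilot. Use a common one if it produces similar, partial, reversible depression. Failing that, one workable choice is a pair that lowers Rmax about equally. Since acid strength then varies with sex, compare each celecoxib group only with vehicle rats of the same sex.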